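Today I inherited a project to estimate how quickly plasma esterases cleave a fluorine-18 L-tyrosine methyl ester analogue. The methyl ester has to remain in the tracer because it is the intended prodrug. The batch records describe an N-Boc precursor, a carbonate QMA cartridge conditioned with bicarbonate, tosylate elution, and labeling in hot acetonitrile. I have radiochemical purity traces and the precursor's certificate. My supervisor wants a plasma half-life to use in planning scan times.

A Boc amino acid methyl ester has an alpha proton that hot, basic fluoride mixtures readily remove. Our tracer is therefore probably close to racemic, and since esterases can distinguish enantiomers, its half-life could describe neither one.

The tosylate gives me little comfort. It releases basic anions from the resin and performs barely better than hydroxide. Judging by aqueous pH, the bicarbonate treatment adds basicity, so I will substitute a plain water rinse.

The larger gain should come from redesigning the precursor. N-trityl with a tert-butyl ester preserves configuration best, but I need methyl in the final molecule. I can try an N-trityl methyl ester, or label the trityl tert-butyl compound, deprotect, and esterify afterward. Both routes need validation.

Before any plasma incubation, I will confirm that chiral HPLC separates a racemic standard, then compare precursor and product by enantiomeric excess, 100 × (S − R)/(S + R), using peak areas. I will fit the half-life only with material shown to be the L form.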